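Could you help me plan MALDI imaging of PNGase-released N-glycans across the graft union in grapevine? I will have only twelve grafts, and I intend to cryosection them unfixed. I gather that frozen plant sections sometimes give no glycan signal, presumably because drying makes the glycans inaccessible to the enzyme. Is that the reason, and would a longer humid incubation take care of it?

All twelve grafts would be cut unfixed, and that is what catches my eye. Soybean nodules handled that way yield no identifiable N-glycans, against dozens after formalin and paraffin. Poor access after drying is plausible, but so are loss of uncrosslinked glycoproteins and a workflow ill-suited to frozen material. A longer incubation could therefore miss the problem entirely.

1. Prepare spare stem tissue both ways. Experience varies from one group to another, and grapevine might not share the soybean difficulty.
2. For the paraffin arm, fix in 10% formalin for 24 hours, embed, cut at 7 µm, dewax and rehydrate.
3. Steam for 30 minutes in citraconic buffer around pH 3 and desiccate directly, omitting the water exchange.
4. Digest both arms with the same PNGase H+ batch for two hours at 37°C in a humid chamber. With direct drying, it gives broader coverage than standard PNGase F treatment.
5. Image, then compare on-tissue glycan counts and positions.

Reserve the twelve grafts for paraffin, and switch only if the frozen arm is just as good.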